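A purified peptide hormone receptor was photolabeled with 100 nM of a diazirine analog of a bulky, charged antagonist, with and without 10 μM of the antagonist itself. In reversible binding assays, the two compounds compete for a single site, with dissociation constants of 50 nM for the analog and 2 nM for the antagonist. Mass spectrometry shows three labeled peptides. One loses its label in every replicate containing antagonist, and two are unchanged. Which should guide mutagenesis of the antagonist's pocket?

The parent binds at 2 nM, 25 times more tightly than the probe, and the two exclude each other. The consequence follows from how labeling arises.

Adduct yield is approximately proportional to probe occupancy. For free probe and parent concentrations P and L, with dissociation constants Kp and KL, the empty, probe-bound and parent-bound states have weights 1, P/Kp and L/KL. Probe occupancy is therefore (P/Kp)/(1 + P/Kp + L/KL). Dividing by its value without parent gives:

Fraction of labeling remaining = (1 + P/Kp)/(1 + P/Kp + L/KL).

With a small, hydrophobic, weakly binding parent, L/KL can stay modest even at a 100-fold excess, or both molecules may share a pocket. A real site can then remain labeled, and ranking it requires a probe titration and independent evidence.

Here P/Kp is 2 and L/KL is 5,000, so the predicted remainder is 3/5,003, below 0.1%. The antagonist's site must lose its label. Apply the usual protection filter, set aside the two unchanged peptides, and choose mutations by docking near the protected adduct.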